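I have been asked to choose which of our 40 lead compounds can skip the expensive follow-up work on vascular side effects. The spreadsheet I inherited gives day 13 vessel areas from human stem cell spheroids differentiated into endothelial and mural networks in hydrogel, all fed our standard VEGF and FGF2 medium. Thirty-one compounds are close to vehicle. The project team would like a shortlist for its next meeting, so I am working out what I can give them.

Added VEGF and FGF2 change the route by which these networks form more than their final amount, and drug sensitivity can change too. My 31 apparent negatives might still damage the assembly inside spheroids seen without supplements.

Before shortlisting, I will retest them on plates holding both basal medium and medium with 50 ng/mL VEGF plus 20 ng/mL FGF2, comparing area and morphology with each medium's own vehicle. An effect in either sends a compound to follow-up. Passing both only lowers its priority, since this is not a validated safety test.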